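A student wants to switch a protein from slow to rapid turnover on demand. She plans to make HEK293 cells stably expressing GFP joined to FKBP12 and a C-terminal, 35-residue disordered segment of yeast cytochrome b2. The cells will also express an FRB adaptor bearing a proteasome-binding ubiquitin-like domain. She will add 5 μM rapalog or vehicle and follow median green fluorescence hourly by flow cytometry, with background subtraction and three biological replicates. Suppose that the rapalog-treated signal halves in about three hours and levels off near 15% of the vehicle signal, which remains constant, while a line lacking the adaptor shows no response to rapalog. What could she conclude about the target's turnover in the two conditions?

A constant vehicle signal shows that synthesis balances removal, but does not by itself show that removal is slow. The disordered tail could allow some degradation without recruitment, and because it is present in both arms, it is tempting to assume that its effect cancels. In fact, basal removal helps set the plateau, so its size can be estimated from the data.

With unchanged synthesis, a plateau at 15% means that total removal is about 6.7 times faster with rapalog. Reaching 50% in three hours on the way to that plateau gives a rate constant of roughly 0.3 per hour, or a half-life of about 2.3 hours. The vehicle rate is then roughly 0.045 per hour, or a half-life of about 15 hours, including dilution by cell division. A tail that caused rapid basal turnover, with a half-life of two hours for example, would require the treated cells to approach this plateau within about an hour. The observed decline is much slower, so the tail contributes only modestly.

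The other difference between the arms is that rapalog might affect synthesis or fluorescence directly. The unresponsive line lacking the adaptor argues against both, since it carries the same target and receives the same drug. Background does not cancel in a ratio, but it has been subtracted. Degradation of some GFP before it matures could deepen the plateau, making the fold change approximate without reversing the interpretation.

She can conclude that rapalog switches the target from slow to rapid turnover in an adaptor-dependent manner. The effective half-life falls from roughly 15 hours to two or three hours, and the plateau is consistent with a new balance between synthesis and degradation. The basal figure is a model-based estimate, so a chase would be needed only if she wants that number precisely.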